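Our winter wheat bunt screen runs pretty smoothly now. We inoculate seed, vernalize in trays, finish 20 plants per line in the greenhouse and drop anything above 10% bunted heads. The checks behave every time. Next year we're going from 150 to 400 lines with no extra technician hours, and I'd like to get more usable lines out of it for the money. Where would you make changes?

I'd move the first pass to an inoculated, autumn-sown field nursery and keep the greenhouse for rough ranking and spotting strong resistance in urgent parents. Rows need no transplanting or watering, and they may also give you more keepers, because the 10% cutoff doesn't transfer from field to greenhouse. Tray vernalization and indoor growth can produce heavy bunt in lines that hold up well in the field, probably because of the long, steady cold, and fully resistant and susceptible checks won't reveal that. Your cutoff is noisy too, since a line truly at 10% fails about a third of the time on 20 plants.

- Sow two 1 m rows per line, with about 50 inoculated seeds each. Plant late, about 5 cm deep, into soil at 5 to 10 °C.
- Repeat the checks every 40 rows or so, and add a variety with moderate but adequate field resistance. Look for at least 50% bunt in the susceptible check.
- Walk the rows at late dough and drop the obvious failures by eye. Count about 100 heads per line only in the remainder.
- Advance lines at or below 10%, hold good agronomic types above that and up to 25% for a field retest, and confirm keepers in a second season.
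- Include about 30 previous greenhouse rejects, especially near misses, plus ten passes, using the same spore batch if you can. If many rejects stay clean under good field pressure, your current cutoff has been costing you usable lines. Just raising it won't fix that, because resistance genes respond differently indoors.

The main risk is a warm autumn giving too little infection, so sow the two replicates a couple of weeks apart and hold back seed. Use ground away from seed production, with separate equipment.

If you have no field, start with six plants per line, set aside those with three or more bunted, and retest the best survivors. That is 2,400 plants against your current 3,000, though labeling and retests will use up the savings. Treat those failures as unconfirmed, and send the most valuable to a cooperator's nursery. Where parents carry a gene with a validated marker, such as Bt10, and it works against your local races, outsourced genotyping can cut the list before you sow anything.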